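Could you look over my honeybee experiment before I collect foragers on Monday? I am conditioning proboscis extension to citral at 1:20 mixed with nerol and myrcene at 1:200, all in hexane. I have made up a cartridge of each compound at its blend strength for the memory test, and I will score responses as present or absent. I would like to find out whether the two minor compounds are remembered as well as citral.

An all-or-none response looks the same for a faint memory and a firm one once the odour is strong enough. Your cartridges could therefore make all three compounds seem equally well remembered. The essential change is to add a 1:2000 test for each, including citral.

1. Make up every compound at 1:2000, 1:200 and 1:20. Check that spare foragers can learn and tell apart the weakest preparations.
2. Run a pilot, because support for this tenfold margin is narrow. Go lower if all compounds rival the blend, or partway back up if none works.
3. Give at least 30 bees three rewarded trials ten minutes apart and another the next morning.
4. Test without reward from weakest to strongest, shuffling compounds within each level. Between tests, reward the blend for 0.5–1 second.
5. Keep bees that still respond to the blend, and report exclusions. Follow Cochran's Q with nine McNemar comparisons against the blend at 0.0056, and show the proportions.

If citral alone holds up at 1:2000, it was probably learnt best. To attribute that to concentration, rotate the major compound in other groups and include an equal-ratio blend.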